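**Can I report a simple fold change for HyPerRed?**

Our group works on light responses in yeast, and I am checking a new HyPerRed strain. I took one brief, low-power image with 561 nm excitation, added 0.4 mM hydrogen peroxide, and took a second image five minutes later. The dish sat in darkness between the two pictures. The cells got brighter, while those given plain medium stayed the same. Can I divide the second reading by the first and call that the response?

**Best answer**

Yes. That calculation becomes misleading when HyPerRed spends minutes under continuous, strong blue light. Bleaching can then overtake the brightening, so fluorescence falls even as peroxide builds up, and you have to divide by a matched recording of the insensitive C199S variant.

Your cells had two short, weak exposures and were otherwise in the dark. There was no sustained illumination to bleach the probe, and the unchanged medium-only cells agree with that. You can read the increase at face value, without a bleaching correction.

Subtract the background, take each cell's median fluorescence in both images, and calculate F(after)/F(before). Do the same for the cells given medium. Show both distributions, repeat with independent cultures, and report the average fold change with its uncertainty.

Describe the result as a relative sensor response at five minutes. It isn't an intracellular concentration, and because HyPerRed brightens by at most about twofold, larger doses may give similar readings. For checking that your new strain responds to added peroxide, the analysis you propose is the right one.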